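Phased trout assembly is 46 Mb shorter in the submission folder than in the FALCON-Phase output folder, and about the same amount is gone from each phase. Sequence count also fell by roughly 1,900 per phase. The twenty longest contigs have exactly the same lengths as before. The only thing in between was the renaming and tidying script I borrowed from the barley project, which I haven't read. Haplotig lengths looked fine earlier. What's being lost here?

Most likely you're losing short contigs to a minimum length filter in the barley script. Losing 46 Mb over 1,900 sequences averages about 24 kb each, or 12 kb if that is the total across both phases, and the unchanged long contigs argue against general trimming. FALCON-Phase writes a version of each primary contig into both phases, so a cutoff would hit them almost equally.

Run seqkit stats -a on the old and new files, and read the script for a length threshold. The possibilities, likeliest first, look like this:

- A length filter makes the minimum jump to a round number, such as 20 or 50 kb, with everything shorter gone. Remove it or lower it to the archive's minimum, which is 200 bp at NCBI.
- A name filter or renaming collision removes contigs sharing an ID pattern, with lengths overlapping those of the survivors. Fix the pattern and check that the new names are unique.
- A deliberate duplicate or contaminant screen should show up as a call to another tool or an exclusion list. Review those removals, since barley settings may not suit trout.

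Because the names changed, identify the missing contigs by sequence hash, using seqkit fx2tab -n -l -s on both versions. Their lengths should add up to the deficit. If they don't, check for trimming or case changes too.

Some of the missing contigs will be repeats or redundant haplotigs, but others may carry genes. Trout retains many similar regions from the salmonid genome duplication, so don't discard anything on similarity alone.

Hold the submission and regenerate it from the FALCON-Phase output, changing only the names and saving a table of old and new IDs. Counts and total lengths should then match exactly, and you can do contaminant screening as a separate, logged step.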